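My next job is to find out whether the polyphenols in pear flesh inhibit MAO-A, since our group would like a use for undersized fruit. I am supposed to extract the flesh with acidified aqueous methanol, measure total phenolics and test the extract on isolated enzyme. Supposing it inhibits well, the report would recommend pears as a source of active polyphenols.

That recommendation assumes the activity belongs to the phenolics, and I cannot rely on the solvent to guarantee it. In Annurca apple flesh, acidified methanol retains thaumatin-like protein, and the fraction holding it inhibits MAO-A at low micromolar concentrations. Pear may behave differently, but the apple case is reason enough to spend an afternoon checking.

I will put the equivalent of 20–35 mg of flesh on a reducing 15% gel, alongside a known quantity of protein, and stain with Coomassie. Bradford alone would not settle this, because polyphenols interfere with it. With no band, comparable carry-over is unlikely and I can proceed.

Any protein I do see gets removed by gel filtration. I will verify its absence from the phenolic pools, recombine them and test them beside their parent extract, allowing for phenolic losses. Equal activity would tell me that protein matters little here. Lower activity would call for digesting the protein fraction with protease and analysing its phenolics.

The gel goes first, and my recommendation will rest on activity in material without detectable protein.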